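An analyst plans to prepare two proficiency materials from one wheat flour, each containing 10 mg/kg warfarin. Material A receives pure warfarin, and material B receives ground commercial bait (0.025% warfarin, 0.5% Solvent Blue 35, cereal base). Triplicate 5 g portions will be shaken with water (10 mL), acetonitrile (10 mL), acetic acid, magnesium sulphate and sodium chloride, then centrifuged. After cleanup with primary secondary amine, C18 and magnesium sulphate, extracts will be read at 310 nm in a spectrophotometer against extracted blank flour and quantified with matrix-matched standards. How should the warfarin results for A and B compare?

Both materials contain the same amount of warfarin. A 5 g portion holds 50 µg, giving at most about 5 µg/mL in the acetonitrile layer and an absorbance of roughly 0.2 in a 1 cm cell.

The question is whether anything else in the bait absorbs at 310 nm, because a spectrophotometer adds together everything in the cuvette. The bait contains 250 mg/kg warfarin, so it must make up 4% of material B. Its cereal base will behave much like flour, but it also brings 200 mg/kg of dye, twenty times the mass of warfarin. Solvent Blue 35 is a neutral, lipophilic anthraquinone that will partition into acetonitrile, giving up to 100 µg/mL. Although it looks blue, its aromatic system also absorbs in the ultraviolet. Even if it absorbed only a quarter as strongly as warfarin per gram at 310 nm, it would contribute five times the warfarin signal before cleanup.

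Cleanup would therefore have to remove more than 99% of the dye to make the interference small. Primary secondary amine mainly retains acids, and C18 holds such dyes only partly in acetonitrile, so that is unrealistic. Neither the blank flour nor the matrix-matched standards contain dye, so they cannot correct for it. Triplicates will simply reproduce the bias.

The analyst should separate warfarin from the dye by HPLC, with ultraviolet, fluorescence or mass spectrometric detection. Extracting flour containing only the dye would show the size of the interference.

As planned, A should read near 10 mg/kg, provided the standards go through the extraction to correct for losses. B will read substantially higher, plausibly several times higher, because surviving dye will be counted as warfarin.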